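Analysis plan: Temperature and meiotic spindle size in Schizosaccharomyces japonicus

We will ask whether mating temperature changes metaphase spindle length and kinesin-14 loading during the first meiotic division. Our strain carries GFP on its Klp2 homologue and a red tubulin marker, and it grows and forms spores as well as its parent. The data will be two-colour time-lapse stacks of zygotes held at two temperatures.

Growth and sporulation can conceal partial motor failure in meiosis I. In S. pombe, tagging Klp2 can itself lengthen the metaphase spindle. Whether this extends to S. japonicus is uncertain, so at each temperature we will film tagged and untagged strains through spindle breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. We will compare length, duration, velocity and defects, including delayed bipolarity, within assembly, metaphase and anaphase. Loading, defined as background-subtracted GFP divided by tubulin signal, will be measured only in matching phases. Conclusions about length will rest on untagged cells.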